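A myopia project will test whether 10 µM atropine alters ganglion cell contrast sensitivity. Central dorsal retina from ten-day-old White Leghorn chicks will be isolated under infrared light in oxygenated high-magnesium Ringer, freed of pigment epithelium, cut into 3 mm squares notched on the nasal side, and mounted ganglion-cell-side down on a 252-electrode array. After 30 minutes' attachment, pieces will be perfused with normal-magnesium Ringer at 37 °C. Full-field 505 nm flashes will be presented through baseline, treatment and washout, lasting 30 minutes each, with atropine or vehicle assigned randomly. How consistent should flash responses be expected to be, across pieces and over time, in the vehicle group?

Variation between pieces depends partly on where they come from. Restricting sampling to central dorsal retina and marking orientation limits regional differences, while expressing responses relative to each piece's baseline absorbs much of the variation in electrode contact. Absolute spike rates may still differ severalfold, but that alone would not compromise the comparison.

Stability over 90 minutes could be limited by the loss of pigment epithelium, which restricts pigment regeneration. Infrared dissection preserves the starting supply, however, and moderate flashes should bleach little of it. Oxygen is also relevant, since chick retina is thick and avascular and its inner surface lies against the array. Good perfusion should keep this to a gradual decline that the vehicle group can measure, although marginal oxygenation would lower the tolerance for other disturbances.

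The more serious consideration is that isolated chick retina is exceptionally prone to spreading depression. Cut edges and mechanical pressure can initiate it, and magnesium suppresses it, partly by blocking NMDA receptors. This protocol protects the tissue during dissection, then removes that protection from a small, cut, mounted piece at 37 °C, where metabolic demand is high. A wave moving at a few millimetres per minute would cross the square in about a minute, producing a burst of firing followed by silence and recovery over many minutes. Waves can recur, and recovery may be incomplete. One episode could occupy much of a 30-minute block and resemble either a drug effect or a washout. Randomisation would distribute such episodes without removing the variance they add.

It is therefore worth asking where a wave would start, and whether the preparation adds avoidable injury. Every piece needs an edge, but these also have four corners and a notch cut into the tissue. General principles cannot say whether that geometry matters. There is some experimental evidence in chick retina that corners tend to set off waves, even in raised magnesium, although the benefit of removing them has not been measured. The notch adds further corners and another wound, and a wave from any of them can suppress the whole piece.

With notched squares, vehicle responses are therefore at real risk of being inconsistent, with some pieces weak from the outset and others collapsing partway through. The pieces should instead be cut with a smooth, rounded outline from retina that has never folded, even if that makes them smaller, and the nasal direction recorded in a sketch. Before treatment begins, repeated flashes should give steady responses across the array, with no advancing milky front. Pieces prepared this way have a good prospect of lasting the 90 minutes with only modest drift.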